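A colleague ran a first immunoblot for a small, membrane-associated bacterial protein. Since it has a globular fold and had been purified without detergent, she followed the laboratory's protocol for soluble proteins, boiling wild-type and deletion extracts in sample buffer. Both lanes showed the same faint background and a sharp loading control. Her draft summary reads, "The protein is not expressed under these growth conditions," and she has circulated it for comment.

That summary risks declaring a protein absent when the preparation has hidden it. Neither a globular fold nor detergent-free purification guarantees that a membrane-associated protein will remain detectable after boiling. A weak band can be lost entirely, and the sharp control shows only that a different protein came through.

The blot needs repeating with heat as the sole variable. She should sonicate both strains on ice with protease inhibitors, add reducing Laemmli buffer, and make two tubes from each extract. One stands at room temperature for 10–15 minutes, while its partner spends 5 minutes at 95 °C. Equal loads then go promptly onto the same gel, along with purified protein under both treatments.

A genuine band must be absent from the deletion strain, wherever it migrates. She should keep the treatment that shows it best, or stay with boiling if they tie. Such losses rest on little evidence, so this outcome is open. If both are blank, she should check unboiled membranes, determine sensitivity by spiking unboiled extract, and write "not detected" if nothing emerges.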